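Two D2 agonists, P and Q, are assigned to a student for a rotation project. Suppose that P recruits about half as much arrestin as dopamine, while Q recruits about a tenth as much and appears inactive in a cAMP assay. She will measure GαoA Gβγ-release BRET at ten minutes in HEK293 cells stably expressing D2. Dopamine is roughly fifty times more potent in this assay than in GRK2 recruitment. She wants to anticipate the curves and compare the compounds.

Question 1. What maxima should she predict?

She should predict 95-100% of dopamine's for both. Dopamine's potency shift reveals strong amplification, so even Q can probably saturate the sensor. Placing Q at an intermediate height would overlook the spare receptors. With unit slope, efficacy τ gives a fractional plateau of τ/(1 + τ), so values of 30 and 300 both exceed 96%.

Question 2. How should she compare efficacy and bias?

She should rank efficacy by Gαi1 activation or arrestin recruitment, which are less amplified. For bias, she should fit each pathway's ten-minute curves to the operational model, sharing system maximum and slope. This yields log(τ/KA), with KA the functional dissociation constant. After dopamine's value is subtracted, only a significant difference between pathways counts. A tall GαoA curve beside a small arrestin curve is insufficient.

Question 3. How can she tell whether the prediction applies to her cells?

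Reports from different groups disagree, so she should include aripiprazole, a known weak partial agonist. A plateau matching dopamine's indicates saturation, whereas a clearly lower one means Q may also remain partial.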